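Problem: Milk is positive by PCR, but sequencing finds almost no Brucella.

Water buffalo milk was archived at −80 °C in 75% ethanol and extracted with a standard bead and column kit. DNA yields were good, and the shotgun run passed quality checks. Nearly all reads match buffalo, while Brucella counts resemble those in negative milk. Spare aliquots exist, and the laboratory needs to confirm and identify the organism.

Likely cause: The good yield was mostly buffalo DNA, which crowds out a rare bacterium. Repeating the same extraction will not change that proportion.

Remedy: Extract again with selective host lysis. The archived aliquots are worth using, because ethanol exposure does not necessarily leave all bacterial DNA open to the nuclease. Detection can be possible down to tens of Brucella cells per mL.

1. Thaw an aliquot, mix it, and measure out 4 mL to obtain 1 mL of original milk.
2. Collect the cells at 16,000 × g. Remove the ethanol supernatant thoroughly and suspend the pellet in 200 µL of PBS.
3. Extract with HostZERO. Host removal must be finished before bead beating, which takes 3 minutes at 50 Hz in a precooled mill.
4. Accept a much smaller yield. Load a fixed 50 µL into TruSeq Nano whenever the concentration is under 2 ng/µL.
5. Count only those Kraken2 target hits that BLAST supports.

Verification: Before committing the archive, run paired portions with and without depletion, together with unspiked milk and a control spiked before preservation. The fix has worked if target reads per million climb and separate clearly from background. Partial losses cannot be excluded, and ethanol tolerance has not been established beyond one species and this kit.

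Identification: Align target reads to candidate genomes, divide SNPs by covered bases, and select the smallest value. Allow around 1,000 reads for a species call and 4,000 for a strain or its close relative. Dividing that requirement by the observed reads per million gives the depth to order, in millions. For another genus, reset these thresholds by subsampling reads from a known isolate.

Side effects: Apparent increases in Pseudomonadaceae, Bradyrhizobiaceae, Rhizobiaceae, Burkholderiaceae or Corynebacteriaceae may come from reagents, so sequence every kit's blank. Staphylococcaceae, Moraxellaceae, rare families and resistance genes may fall, so assess them in undepleted material. Do not use this remedy to look for free DNA.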